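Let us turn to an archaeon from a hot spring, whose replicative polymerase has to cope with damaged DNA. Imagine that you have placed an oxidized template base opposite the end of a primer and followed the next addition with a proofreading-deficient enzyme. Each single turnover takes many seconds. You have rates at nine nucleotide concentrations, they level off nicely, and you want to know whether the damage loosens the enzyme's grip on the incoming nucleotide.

A clean hyperbola can hide more than one concentration-dependent step. If a second nucleotide binds weakly and speeds chemistry, rates go on climbing after the active site is full. The midpoint can then sit several times, even ten times, above the net Kd, although release far outruns incorporation. You would blame the damage for a loss of affinity that you never measured.

So give binding its own experiment. Put a fluorophore on the fingers domain, and show that activity and fidelity survive. Stop chemistry with a dideoxy primer, with more DNA than enzyme. Titrate from far below your midpoint, correct for dilution and inner-filter absorption, and fit the net Kd. Comparing that number with your midpoint is the heart of the job.

Next, go to the stopped-flow. Cover tens of micromolar to several millimolar nucleotide, N, at fixed free magnesium, and fit kobs = kclose[N]/(Kground + [N]) + kopen. Here Kground describes binding before the fingers close. Measure release by mopping up free nucleotide with excess unlabelled enzyme on extendable DNA. That rate should equal kopen, and Kground/(1 + kclose/kopen) should equal your titrated value.

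Could the missing hydroxyl be fooling you? It could, so repeat the series with an ordinary primer, follow it to completion, and run quench reactions under identical conditions.

Now fit all the raw data together by numerical integration, letting the primers share constants only where the data allow. Begin simply. Extra conformations at equilibrium cannot alone explain a gap, so if one remains, try a nucleotide-activated branch. Inspect each parameter's confidence contours, then calculate what fraction of product takes that branch. It may matter only above cellular concentrations.

Finally, report ground-state Kd, net Kd and midpoint, each with its primer. Remember that the second site is an inference from fitting, with very limited support. Your own comparison must decide whether this archaeal enzyme shows any gap.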